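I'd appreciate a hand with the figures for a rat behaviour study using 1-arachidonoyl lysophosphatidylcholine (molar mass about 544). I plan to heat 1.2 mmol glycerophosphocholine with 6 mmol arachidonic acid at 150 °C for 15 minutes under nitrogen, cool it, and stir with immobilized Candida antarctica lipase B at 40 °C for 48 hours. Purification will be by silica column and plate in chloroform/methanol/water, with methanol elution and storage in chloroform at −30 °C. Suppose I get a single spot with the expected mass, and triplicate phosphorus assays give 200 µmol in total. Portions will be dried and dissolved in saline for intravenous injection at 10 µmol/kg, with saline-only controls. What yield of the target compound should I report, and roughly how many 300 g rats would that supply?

I start from glycerophosphocholine, the limiting reagent at 1.2 mmol. Each product molecule has one phosphorus, and chromatography removes the much more polar starting material, so the assay should count lysophosphatidylcholine. The question is whether any step leaves me counting something else of the same mass.

Acyl migration comes to mind first, since silica, methanol and saline all permit it and the mass cannot distinguish the isomers. For the product to be mainly sn-2, though, the equilibrium would have to favour that position. It actually favours the primary ester by roughly nine to one, and the lipase also prefers the primary hydroxyl. I would expect up to about a tenth as sn-2, which is normal for this compound.

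Next I consider what heat, air and solvent do to the four double bonds. Fifteen minutes at 150 °C under nitrogen is mild compared with the prolonged heating at around 200 °C or above that causes extensive cis-trans isomerisation. Oxidation during stirring or on silica is possible, but it changes mass and polarity, so a major loss would conflict with the single spot and expected mass. Stabilised chloroform at −30 °C, under nitrogen and in the dark, should preserve the product.

Finally, saline turns this lipid into a detergent solution that could lyse red cells. However, 3 µmol in roughly 12 mL of plasma is about 0.25 mM, comparable to endogenous lysophosphatidylcholine and within albumin's binding capacity. Slow injection of a fresh, solvent-free solution should be manageable.

I would report 200 µmol, about 109 mg, a 17% isolated yield based on glycerophosphocholine, noting that a minor sn-2 fraction is expected. Each 300 g rat needs 3 µmol, about 1.6 mg, so that supplies 66 single doses, or roughly 55–60 rats after handling losses.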